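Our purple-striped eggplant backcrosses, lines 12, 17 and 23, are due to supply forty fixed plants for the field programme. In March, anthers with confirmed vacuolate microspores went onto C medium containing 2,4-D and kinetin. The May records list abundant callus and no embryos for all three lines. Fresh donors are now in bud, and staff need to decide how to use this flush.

Correctly staged anthers can form either callus or embryos depending on the induction medium, so repeating the March plating is unlikely to help.

1. Prepare 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. This auxin-free mixture can draw direct embryos from lines that only callus on C.
2. Chill staged buds for a day at 4 °C and surface-sterilise them. Plate three sets of 15 anthers per line on each medium, concave side down. The recipe has little testing behind it, so C provides your control.
3. Hold all dishes at 35 °C in darkness for eight days, then at 25 °C with 16 hours of diffuse light, so only the medium differs.
4. Record embryos separately from callus, starting in week one. Expect cotyledonary stages in about a month if the change works.
5. Expand only where normal embryos appear. Forty plants require roughly 100 embryos, so divide 100 by your yield per anther, and confirm the plants' origin by ploidy and markers.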